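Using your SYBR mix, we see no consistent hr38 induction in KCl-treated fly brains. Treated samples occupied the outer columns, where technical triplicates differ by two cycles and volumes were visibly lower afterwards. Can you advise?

The likeliest cause is evaporation from the outer wells through an incomplete seal. That changes reagent concentrations, and a two-cycle spread is about fourfold in apparent expression, enough to obscure induction. Because only the treated samples were at the edges, this plate can't tell you whether the KCl worked.

Please rerun the same cDNA as follows:

1. Use optical film and a plate suited to your instrument. Press the film down with an applicator, especially around the perimeter, and check the heated lid and any required compression pad.
2. Intermix treated and control samples in the inner wells, with hr38 and the reference gene on the same plate.
3. Use a master mix and 20 µl reactions for a 96-well plate, adding at least 2 µl of diluted cDNA, then spin down.
4. Put one cDNA in both edge and centre wells to test for a position effect.

Volumes should stay even and triplicates should agree within about 0.3 cycles. If the edges still lose liquid, try another batch of film, then have the lid checked. Scatter in full wells beyond about cycle 32 suggests too little template.

If replicates tighten but induction is still weak or absent, test 60, 90 and 120 minutes in KCl, since hr38 rises slowly with this stimulus and may shift by only a cycle or so in the first hour. Include time-matched saline controls, plus freshly dissected brains because handling can raise hr38 in controls. Should scatter persist, send us the run file and mix lot number.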